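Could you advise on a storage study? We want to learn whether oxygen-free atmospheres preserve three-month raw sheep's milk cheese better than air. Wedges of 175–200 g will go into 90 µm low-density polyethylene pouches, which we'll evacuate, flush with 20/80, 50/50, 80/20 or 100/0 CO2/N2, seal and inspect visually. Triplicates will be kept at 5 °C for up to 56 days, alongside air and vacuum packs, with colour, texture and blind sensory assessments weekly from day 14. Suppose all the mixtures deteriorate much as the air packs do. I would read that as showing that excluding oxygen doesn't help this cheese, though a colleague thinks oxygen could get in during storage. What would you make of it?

Evacuating and flushing set the atmosphere on day zero, but the pouch has to maintain it. Low-density polyethylene holds moisture well and is a poor barrier to oxygen and carbon dioxide. Visual inspection can find a bad seal, but cannot detect gas passing through intact film.

As a rough estimate, 90 µm film at 5 °C transmits 500 to 1,000 mL of oxygen per square metre per day per atmosphere. With about 0.06 square metres of pouch and 0.21 atmospheres of oxygen outside, that admits around 6 to 13 mL daily at first. A 250 mL headspace of air contains only about 50 mL of oxygen. Your packs could therefore reach several percent within days and be well on the way to air by day 14, your first assessment. The cheese and its microbes will consume some, but that consumption includes the very oxidation and aerobic growth you hoped to prevent.

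The carbon dioxide won't stay either. It crosses polyethylene several times faster than oxygen and also dissolves in the cheese's water and fat. The four mixtures will lose their intended differences early, and the richest may collapse around the wedges. Vacuum packs made from the same film will also admit oxygen, so they cannot serve as an oxygen-free reference.

Your colleague is very likely right. Similar deterioration is what I would expect from packs that all drift towards similar atmospheres, and it would show only that flushing these pouches gives no lasting benefit. Whether excluding oxygen helps this cheese would remain untested. Use a high-barrier laminate containing EVOH or foil for every treatment, and measure headspace oxygen and carbon dioxide at sealing, over the first few days and at each sampling, aiming for oxygen below about 0.5%. A week's pilot with gas readings in your current pouches would confirm the problem before you commit the cheese.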